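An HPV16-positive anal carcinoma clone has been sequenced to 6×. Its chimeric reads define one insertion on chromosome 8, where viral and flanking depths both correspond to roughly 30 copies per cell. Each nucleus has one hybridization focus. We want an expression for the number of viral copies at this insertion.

Let A copies alternate with host DNA and V form a virus-only array. Depth measures their sum: T = ploidy × viral depth / baseline host depth.

The first arrangement contributes about 2A host junctions, but the second contributes two, so shallow sequencing can overlook it. Merged foci and approximately matching depths cannot establish V = 0.

Cutting once per viral genome separates them on a virus-probed Southern blot into junction bands and 7.9 kb units. The junction signal fraction f approximates A/T, so A ≈ fT.

Exclude episomes with a noncutter, and verify both arrangements by virus and flank fiber-FISH, counting flankless fibers too.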